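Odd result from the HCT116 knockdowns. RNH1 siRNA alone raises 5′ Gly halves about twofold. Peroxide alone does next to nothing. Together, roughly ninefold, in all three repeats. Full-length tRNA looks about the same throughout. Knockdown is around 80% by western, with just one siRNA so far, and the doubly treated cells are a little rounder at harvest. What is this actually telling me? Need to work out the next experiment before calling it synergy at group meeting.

My best reading is that the treatments act on different steps. RNH1 knockdown frees angiogenin or a related RNase to nick tRNA, while peroxide inhibits RTCB, the ligase that probably reseals those nicks. That may not hold in HCT116, so it needs checking. Peroxide could also be inactivating the remaining RNH1, which is cysteine-rich and has little reserve after 80% knockdown. Ninefold is well above the roughly twofold expected from independent effects, and unchanged full-length tRNA fits, since usually only a few percent gets cut.

The main alternative is that the combination is killing cells. Rounding could be ordinary stress, but leaky cells can admit serum RNases, and a small dying fraction could supply all those halves. With one siRNA, I also can't exclude off-target sensitisation to peroxide.

Next I'll run non-targeting, current and independent RNH1 siRNAs at 10 to 20 nM, each with and without peroxide, at matched density in three repeats. I'll harvest at 30 minutes, one hour and my usual endpoint, with parallel wells for dye exclusion and an RNH1 and cleaved PARP western, including floaters. Halves rising with both siRNAs before any damage would support a real interaction. If they only appear alongside death, I'll halve the peroxide and try washed cells in serum-free medium. If the siRNAs disagree despite equal knockdown, rescue with siRNA-resistant RNH1 should settle it. Angiogenin and RTCB co-knockdowns can follow once the effect holds. If I'm right, losing RTCB should partly substitute for peroxide.

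Before group meeting, I can test the interaction in my existing data by two-way ANOVA on log-transformed, loading-normalised signals, with repeat as a block. I should also check that the untreated signal is clearly above background, since every fold change depends on it. I'll probe leftover RNA for precursor tRNA-Tyr fragments too, which should accumulate in both peroxide groups if RTCB can't join the exons.

For now, the slide will say "RNH1 knockdown sensitises HCT116 to peroxide-induced accumulation of 5′ Gly halves", with the second siRNA, viability and mechanism marked as pending.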